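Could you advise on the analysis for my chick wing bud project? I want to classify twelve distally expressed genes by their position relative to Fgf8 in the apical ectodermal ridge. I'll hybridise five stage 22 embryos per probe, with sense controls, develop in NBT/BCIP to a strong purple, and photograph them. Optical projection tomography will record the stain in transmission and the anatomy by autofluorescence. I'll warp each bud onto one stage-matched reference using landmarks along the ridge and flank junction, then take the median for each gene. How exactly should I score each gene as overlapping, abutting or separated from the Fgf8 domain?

The three categories differ by distances comparable to the thickness of the ridge, so small systematic registration errors matter. Stage matching and a median of five should handle ordinary shape variation, and sense controls address background. Neither removes a bias shared by every embryo stained with one probe.

The imaging could create such a bias. Dense NBT/BCIP absorbs both excitation and emitted light, so strongly stained tissue can go dark in the autofluorescence reconstruction. In Fgf8 specimens, that tissue is the ridge itself. Landmarks placed on the apparent edge would then lie on the underlying mesenchyme, displacing the mapped Fgf8 domain. For a strongly stained distal mesenchymal gene, the tip may likewise appear eroded and be stretched to fit. False overlaps or gaps are a substantial risk, and the median would preserve them.

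The first precaution is therefore to stop development at a light to moderate stain, at which the ridge outline remains visible in fluorescence. After warping, threshold each specimen at half its background-subtracted peak. At anterior, middle and posterior positions, measure along the surface normal from the basal boundary of Fgf8 to the distal boundary of the gene's domain, counting gaps as positive and penetration into the ridge as negative. Set the tolerance to the larger of the optical resolution and the registration error at landmarks withheld from fitting.

Score a gene as overlapping if its median distance is negative beyond that tolerance, separated if positive beyond it, and provisionally abutting otherwise, requiring four of five embryos to agree. Because the tolerance may approach the ridge's thickness, the second precaution is to settle overlapping and abutting calls on sections double-labelled for the gene and Fgf8. The warped medians alone should decide only clear separation.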